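The Drd1-Cre mouse is meant to delete a gene only in neurons bearing the D1 dopamine receptor. Yet one such line can also remove the transcript from most neighbouring D2 neurons, possibly through activity during development. D1 cells then get sole credit for any effect.

Another genetic tool, Cdh5-CreERT2, labels blood vessel lining. In the placenta it also labels tissue bordering maternal blood, probably because that tissue uses the same gene, and fetal vessels are overestimated. Both tools reach beyond the population they are named for.

**Exercise**

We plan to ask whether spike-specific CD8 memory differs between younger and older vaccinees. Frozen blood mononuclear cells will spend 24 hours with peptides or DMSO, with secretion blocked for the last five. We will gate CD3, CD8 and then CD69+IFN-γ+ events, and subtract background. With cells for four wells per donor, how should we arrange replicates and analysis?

**Solution**

Before allocating wells, ask whether the rule for membership admits outsiders. If it does, their behaviour is attributed to the intended group, and replication only makes that error more precise.

The IFN-γ gate is our genetic label, and mucosal-associated invariant T (MAIT) cells, mostly CD8+, are its unintended targets. If they form 5% of CD8 cells and a tenth respond, a true 0.2% reads as about 0.7%. Their abundance varies with age, which could create an apparent difference in memory.

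During a day's stimulation, IFN-γ from specific cells activates MAIT, γδ and NK cells, which together can dominate the positive events. They express CD69, and their activation is absent from DMSO wells, so it survives both corrections. Run duplicate peptide and DMSO wells with an enlarged panel. Select live, single CD3+ cells, remove TCRγδ+ and Vα7.2+CD161-high cells, and only then gate CD8. Divide responders by the remaining CD8 cells, subtract the identically gated control, and compare ages using one mean per donor.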